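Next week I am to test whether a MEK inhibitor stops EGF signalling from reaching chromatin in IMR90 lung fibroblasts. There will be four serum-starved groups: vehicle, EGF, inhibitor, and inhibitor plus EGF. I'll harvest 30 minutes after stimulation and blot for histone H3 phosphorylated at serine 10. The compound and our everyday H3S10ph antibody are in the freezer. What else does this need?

The detectable serine-10 response in starved IMR90 cells, half an hour after EGF, is carried on H3 tails with dimethylated lysine 9. At least one ordinary H3S10ph antibody can't bind those tails. If ours behaves that way, the inhibitor-plus-EGF lanes could sit at baseline whether or not the drug works.

So my priority is to see induction without the drug. Experience differs from lab to lab, which means checking our cells myself. I'll put the same replicate vehicle and EGF lysates under our antibody and under Millipore 05-1354, which recognizes H3K9me2S10ph but not S10ph alone. If only the latter shows an increase, ours is missing the very response I want to block.

Beforehand, I'll spot unmodified, K9me2, S10ph and K9me2S10ph peptides on nitrocellulose at 0.5 and 1 µg to confirm specificity. I also need matching cell cycle profiles in all four groups, or mitotic cells could drive the differences.

Then I'll run both antibodies across the full experiment, normalize each to loading and its own vehicle average, and judge the inhibitor by whether it removes a rise I can actually see.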